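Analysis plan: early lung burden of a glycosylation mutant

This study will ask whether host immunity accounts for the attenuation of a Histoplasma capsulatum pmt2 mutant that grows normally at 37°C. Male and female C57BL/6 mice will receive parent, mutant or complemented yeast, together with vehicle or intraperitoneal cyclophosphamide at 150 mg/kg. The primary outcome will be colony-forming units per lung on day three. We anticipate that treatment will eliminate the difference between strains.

We will measure growth at 38°C alongside 37°C, and mouse core temperature around the clock, before attributing any rescue to immunity. Healthy mice rise from roughly 36.5°C in daytime to nearly 38°C at night, a temperature at which this mutant barely grows on agar. Because cyclophosphamide cools mice by about 1°C within a day, treatment changes temperature and immunity together.

1. Before infection, all three strains will be compared at 36, 37 and 38°C by dilution spotting and broth growth curves. Both formats are needed because the defect can be milder in liquid. A calibrated probe will verify medium temperature, with a target of ±0.2°C.

2. At each temperature, mutant and complemented growth rates will be divided by the parental rate in at least three independent runs. This allows for the parent's own slowing. A ratio that declines with heat and is corrected by complementation will define heat sensitivity.

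3. Core temperature will be logged in drug and vehicle groups before and throughout infection. Day and night values will be summarized separately to preserve the nightly peak.

4. Within each treatment, the deficit will equal mean log10 parent burden minus mean log10 mutant burden. A smaller deficit under the drug will count as rescue, without identifying its cause.

5. To investigate that cause, we will try warming an additional drug-treated cohort to match control core temperatures. Loss of rescue will support cooling, whereas persistence will support immunosuppression or another drug effect.

6. Any follow-up depletion of alveolar macrophages or neutrophils will include confirmation of cell loss and unchanged temperature. We expect neither to rescue, although that would not exclude overlapping defenses that cyclophosphamide suppresses together.

Unless rescue persists at matched temperatures, a mutant that selectively fails at 38°C will be reported as probably restricted by body heat, with cooling the likely explanation for its rescue.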